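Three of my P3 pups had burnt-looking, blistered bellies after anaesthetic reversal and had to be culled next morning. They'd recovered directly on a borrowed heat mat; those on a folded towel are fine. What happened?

These were almost certainly contact burns from the mat. Sedated pups cannot crawl away, their skin is thin, and medetomidine, if used, reduces the skin blood flow that removes heat. The towel protected the others.

1. Take the mat out of use, run it for 30 minutes and probe several spots, since it may have hot patches or overshoot.
2. Recover future pups in an incubator at 32 to 34°C, or on a thermostatic pad under a towel, measuring 35 to 37°C where they lie.
3. Check them every five minutes and return them to the dam once pink and wriggling.
4. Inspect the survivors' bellies and milk spots for two to three days, because burns can appear late.

Report the injuries to your vet and warn the mat's owner.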